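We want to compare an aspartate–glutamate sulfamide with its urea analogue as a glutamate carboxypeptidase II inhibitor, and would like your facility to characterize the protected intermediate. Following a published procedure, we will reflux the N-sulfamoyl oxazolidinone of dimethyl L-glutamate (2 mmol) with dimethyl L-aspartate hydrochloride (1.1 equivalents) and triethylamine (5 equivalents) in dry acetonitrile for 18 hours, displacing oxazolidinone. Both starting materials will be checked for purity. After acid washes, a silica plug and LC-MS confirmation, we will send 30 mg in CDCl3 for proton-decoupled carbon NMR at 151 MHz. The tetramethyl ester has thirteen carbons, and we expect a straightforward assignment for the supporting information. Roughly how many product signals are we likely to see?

Let's start with the structure. The two halves differ, so a single stereoisomer has four carbonyls, four methoxy carbons, two alpha carbons and three methylenes, making thirteen. A couple could overlap near 52 ppm, but 30 mg at 151 MHz gives ample sensitivity. Rotamers shouldn't add lines, since sulfamide S–N rotation is fast at room temperature.

What about other compounds? Amines should leave in the acid washes, while cyclization with methanol loss or scrambling to symmetrical sulfamides would change the mass and show by LC-MS.

That leaves the assumption that you have one stereoisomer. This displacement is straightforward with simple amines, where prolonged heating with base has no stereochemical cost. Here both partners have a stereocentre beside an ester, and they spend 18 hours near 82 °C with about four equivalents of free triethylamine. Aspartate esters are particularly prone to racemization. The glutamate probably also passes through an N-sulfonylamine, whose strongly electron-withdrawing nitrogen should make its alpha proton more acidic. Deprotonation at NH may protect the finished sulfamide, but it wouldn't protect either of those species.

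Would your checks catch this? Pure starting materials say nothing about what happens during reflux. An epimer has the same mass, should pass through the plug with the product, and may coelute on a short LC gradient. Yet inversion at either centre gives a diastereomer with its own thirteen carbons, mostly shifted very slightly. I can't predict the extent, but even ten percent should be visible, and it would matter for your comparison with the urea because the enzyme is stereoselective.

So I would plan for roughly 20 to 26 signals, many in close and possibly unequal pairs, with thirteen only if both centres survive. Send the sample, but establish its diastereomer ratio by an HPLC method that resolves the epimers before reporting it as pure L,L material.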